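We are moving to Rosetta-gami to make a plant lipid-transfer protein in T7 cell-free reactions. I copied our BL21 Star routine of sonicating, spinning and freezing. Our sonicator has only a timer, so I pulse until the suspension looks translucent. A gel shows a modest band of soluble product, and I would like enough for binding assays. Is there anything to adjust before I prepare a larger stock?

Split your next batch to see whether it needs run-off, a warm incubation after clarification. Skipping it works for optimally sonicated BL21 Star, but even that strain benefits at about twice the optimal energy. Translucency does not tell you the dose, and your strain has changed too.

Bring the lysate to 3 mM DTT and centrifuge for 10 minutes at 12,000 × g and 4°C. Flash-freeze half the supernatant. Keep the remainder at 37°C for one hour, centrifuge again and freeze that supernatant. Express your plant protein in triplicate for 20 hours at 30°C, then divide treated by untreated soluble yield. Adopt run-off if the ratio exceeds one and an independent preparation agrees.

Don't substitute GFP. In Rosetta-gami, it can benefit from run-off under conditions where another protein does better without it. The evidence covers few proteins, so your own comparison should decide.

Finally, fix the sonication time, amplitude, volume and cell density. If you change them, repeat the comparison, because the answer can reverse with energy.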